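The dye QUMA-1 is meant to show four-stranded RNA structures, and in human cells it does. In fixed malaria parasites, I read, much of the glow comes from DNA, probably at chromosome ends. Only signal that RNase removes and DNase spares is candidate RNA.

Likewise, the biosensor Nb37 supposedly reports the signalling protein Gs, but also responds when the related Gq/11 proteins are activated. Receptors engaging both overstate Gs unless Gq/11 is inhibited. Both labels promise an exclusivity that fails in new company.

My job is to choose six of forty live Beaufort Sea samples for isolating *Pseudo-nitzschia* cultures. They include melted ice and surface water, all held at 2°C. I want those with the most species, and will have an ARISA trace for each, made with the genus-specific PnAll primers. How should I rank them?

I too would be letting one reagent define a group among unfamiliar neighbours, and whatever else responds would swell the total. My primers correspond to the dye, and other polar diatoms to the parasite's DNA. Ranking by peak number could favour ice samples and waste weeks on absent species.

I need no digestion or inhibitor, because product length separates the known offender. PnAll amplifies *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may be other polar genera. I'll calibrate against sequenced products, exclude 190 bp, and rank on confirmed targets, counting *P. seriata*'s 150 and 151 bp peaks once. Any unassigned peak that could change my six gets sequenced.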